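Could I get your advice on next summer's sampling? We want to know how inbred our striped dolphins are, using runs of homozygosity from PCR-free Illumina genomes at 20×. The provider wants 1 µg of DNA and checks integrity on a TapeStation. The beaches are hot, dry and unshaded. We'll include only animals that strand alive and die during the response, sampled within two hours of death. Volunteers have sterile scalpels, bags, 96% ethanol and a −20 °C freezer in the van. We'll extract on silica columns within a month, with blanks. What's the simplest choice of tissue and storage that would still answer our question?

The hot beach is the first thing to consider, since skin is the easiest tissue to collect and also takes the sun. A carcass lying out for days can give badly fragmented DNA, but your animals will have had circulation until two hours before sampling at most. Even at 40 to 50 °C, that is little time for breakdown, and Illumina libraries need inserts of only a few hundred bases. DNA reduced to pieces of 20 kilobases would still be around fifty times longer than that, so cutting down to muscle gains you little.

Quantity also favours skin. Dolphin epidermis is thick and rich in cells, and at roughly 6 pg per nucleus, a microgram represents about 170,000 cells. A 20 mg piece including the deeper epidermis should contain millions, leaving room for ordinary column losses. Blubber would give you less DNA and more fat.

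Foreign DNA could matter because false heterozygous calls break up runs of homozygosity. However, bacteria will scarcely have multiplied, their reads will mostly fail to map, and sterile scalpels prevent transfer between dolphins. Scattered damage from sunlight is also unlikely to mimic a second allele at 20× in unamplified libraries.

As for storage, ethanol penetrates a few millimetres of tissue within hours, while your freezer slows nucleases in the meantime. A month under those conditions is undemanding. Preservation mainly fails when a thick lump dilutes a small volume of ethanol, which the sample size below avoids.

I would have volunteers take a strip of skin about a centimetre long and 3 mm wide, through the full epidermis, with the blubber trimmed off. Seal it in at least ten volumes of your 96% ethanol, put it in the van freezer, and keep it at −20 °C until you extract about 20 mg per column. I am very confident that this will meet the provider's requirements for nearly all animals and support your inbreeding estimates.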